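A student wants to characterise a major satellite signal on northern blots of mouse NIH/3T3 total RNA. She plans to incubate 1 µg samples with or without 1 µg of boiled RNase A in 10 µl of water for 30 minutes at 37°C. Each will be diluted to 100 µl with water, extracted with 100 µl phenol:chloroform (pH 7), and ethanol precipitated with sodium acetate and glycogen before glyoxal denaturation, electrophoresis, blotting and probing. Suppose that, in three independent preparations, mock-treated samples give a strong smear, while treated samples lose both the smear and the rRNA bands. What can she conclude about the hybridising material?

Loss of the rRNA bands shows that the RNase worked, but assigning the smear to RNA also requires that any DNA would have survived the treatment and been recovered. Total RNA preparations commonly contain some genomic DNA, and no DNase step is described. Major satellite makes up several percent of the mouse genome, so even trace contamination can give a strong smear after glyoxal denaturation and probing.

RNase A is a basic protein that binds DNA without cleaving it, particularly at low ionic strength. Here, 1 µg of enzyme is present in water, probably in large excess over nanogram amounts of contaminating DNA. Dilution with more water preserves the conditions that favour binding. During phenol:chloroform extraction, the protein can carry bound DNA into the interphase or organic phase. The sodium acetate and glycogen arrive too late to recover it, while the mock sample keeps its DNA because it contains no such protein. Explaining the result would require removal of most of the trace DNA, which is quite plausible at this ratio and would recur in every preparation.

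Contaminating DNase is a smaller concern, since boiling largely inactivates it. Boiling does not prevent the DNA binding, because RNase A refolds.

She can therefore conclude only that the hybridising material is lost after RNase A treatment and extraction. It could be RNA, DNA or both, and satellite DNA is a serious candidate. She should treat parallel samples with RNase-free DNase I, and repeat the RNase digestion with proteinase K and SDS treatment before extraction, including a small spike of fragmented mouse DNA in a recovery control. A smear that survives DNase but disappears with RNase while the control DNA is recovered is RNA. One that disappears with DNase and is restored by the proteinase step is DNA.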